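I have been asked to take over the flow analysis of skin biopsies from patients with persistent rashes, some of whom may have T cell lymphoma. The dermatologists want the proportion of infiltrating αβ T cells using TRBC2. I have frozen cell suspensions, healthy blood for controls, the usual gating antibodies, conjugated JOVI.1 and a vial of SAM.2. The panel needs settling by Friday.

These percentages come from antibody brightness, so dim TRBC2+ cells get scored negative. SAM.2 can undercount this way, even after normalizing to single positives. Counting TRBC1 negatives is unsafe too, because tumors may lack both chains and benign samples can show spurious TRBC1-dim subsets.

I will stain both chains together and report TRBC2+ cells over all live αβ T cells. Experience differs between laboratories, so first I need several healthy controls showing two distinct clusters and at most about 3% double negatives. Otherwise, I will test JX1.1.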